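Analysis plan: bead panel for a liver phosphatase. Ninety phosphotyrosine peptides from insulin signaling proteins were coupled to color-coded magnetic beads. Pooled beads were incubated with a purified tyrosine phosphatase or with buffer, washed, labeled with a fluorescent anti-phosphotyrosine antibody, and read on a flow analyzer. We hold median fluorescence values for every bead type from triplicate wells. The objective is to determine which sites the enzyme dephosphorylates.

The analyzer measures bound antibody and never detects dephosphorylated peptide. A bead dims when phosphate is removed, but also when enzyme covers the epitope or a contaminant attacks the peptide. All three can be selective and repeat across wells, so the triplicates cannot separate them. Substrate calls will depend on the following work.

1. We will run buffer, active enzyme and an equal concentration of catalytic mutant together. For each well-stained bead type, loss is 1 − (treated signal / buffer signal). Hits shared with the mutant will be investigated, since a cysteine mutant can trap real substrates and subtraction would discard them.
2. We will repeat the incubation with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Both should preserve fluorescence. Either can also prevent active-site binding, so protection leaves masking possible.
3. We will stain treated beads with an antibody against the enzyme to reveal retained protein.
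4. Before phosphotyrosine staining, we will strip treated and buffer beads with 6 M and then 3 M urea, for 20 minutes each, and wash with water. This recipe comes from slides, so we will first check that buffer beads keep their color codes and signal. Recovered fluorescence indicates masking, while persistent loss supports a chemical change.
5. For direct evidence, we will incubate the enzyme with soluble top hits, a random non-hit and a known substrate, quench at several times with 1% trifluoroacetic acid, and quantify both peptide forms by HPLC. The hits and known substrate should give product, and the non-hit should not.
6. We will fit initial rates to v = kcat[E][S]/(KM + [S]) at concentrations spanning KM and compare kcat/KM with related phosphatases. If even the best peptide is poor, structural relatives will guide a choice of non-protein substrates to test.

Until then, dimmed beads will be reported as candidates with reduced antibody signal.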